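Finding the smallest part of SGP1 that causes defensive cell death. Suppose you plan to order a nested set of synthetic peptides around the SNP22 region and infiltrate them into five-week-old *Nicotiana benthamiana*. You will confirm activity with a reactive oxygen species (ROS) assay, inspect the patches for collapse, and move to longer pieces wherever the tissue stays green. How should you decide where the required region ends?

Whether an SGP1 segment visibly kills can depend on its format. SNP22 triggers ROS without obvious death as a free peptide, yet kills when fused to His-tagged maltose-binding protein (His-MBP). A green patch therefore need not mean that residues are missing.

Before lengthening a ROS-active peptide, infiltrate it at 1, 10 and 50 µM, with full-length SGP1 and a solvent-matched inactive peptide on the same leaves. If it still does not kill, purify exactly those residues as a His-MBP fusion. Infiltrate this at 1 µM beside identically purified carrier.

Why would identical residues behave differently? The cause is unknown. The free peptide might be less stable or fold differently, or death might take a higher effective dose than ROS.

If the peptide kills specifically, continue with peptides. If neither format kills, verify the insert and go longer. If only the fusion kills and the carrier patch stays healthy, trim fusions to find the death boundary and keep peptides for ROS. Report each minimum with its format and readout.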